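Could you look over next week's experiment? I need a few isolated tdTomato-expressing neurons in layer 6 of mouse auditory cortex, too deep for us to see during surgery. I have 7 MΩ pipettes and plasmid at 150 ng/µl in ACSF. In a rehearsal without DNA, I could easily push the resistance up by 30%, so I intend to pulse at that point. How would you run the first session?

Remake the DNA mixture in internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. With ACSF you risk finding cells all day and labelling none.

Halt once resistance is 8–10% above baseline, since further pushing is unnecessary. Release pressure and listen for spikes. Stimulate silent contacts with 10–200 nA for 2–5 ms, and electroporate only those that fire. Support for this solution comes from one laboratory, so inspect two or three brains before expanding.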